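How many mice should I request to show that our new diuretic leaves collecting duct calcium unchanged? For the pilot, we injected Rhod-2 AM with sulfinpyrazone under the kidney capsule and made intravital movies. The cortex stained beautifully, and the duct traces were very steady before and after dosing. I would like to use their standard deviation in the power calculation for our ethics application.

That standard deviation probably describes background noise. Your route stains proximal tubules but puts almost no dye in collecting ducts, sulfinpyrazone notwithstanding.

Repeat the pilot, micropuncturing distal tubules or adjacent interstitium with roughly 100–200 µM dye. After half an hour, check that ducts exceed uninjected tissue in brightness, and end by confirming that ATP excites them.

Expect more variability, as free-flowing ducts can produce threefold peaks without any drug. Use equally long baseline and dosing windows, include vehicle animals, and base your calculation on the between-mouse standard deviation of the change.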